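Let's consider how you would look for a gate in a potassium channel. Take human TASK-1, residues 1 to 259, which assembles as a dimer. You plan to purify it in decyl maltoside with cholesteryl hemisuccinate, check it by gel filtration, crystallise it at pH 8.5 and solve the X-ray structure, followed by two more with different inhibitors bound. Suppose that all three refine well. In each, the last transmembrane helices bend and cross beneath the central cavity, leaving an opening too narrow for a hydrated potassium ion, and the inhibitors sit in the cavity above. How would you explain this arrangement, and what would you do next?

From the channel's point of view, the experiment means leaving a bilayer, spending hours in detergent and then sitting for days in a lattice, without membrane voltage or most of its cytoplasmic tail. It will settle into a conformation stable under those conditions. Cholesteryl hemisuccinate partly replaces its lipid support, and pH 8.5 avoids closure by external acid, although it does not require every gate to be open. Detergent and truncation could shift the balance between states, but are much less likely to create an ordered closure from both subunits.

Neighbouring molecules could also press on the cytoplasmic helices, and three structures would not exclude this if they shared a lattice. However, packing would have to bend both helices and build a close-fitting interface across the pore. Crystal contacts are generally weak and more often select an existing conformation. Inspecting the contacts and comparing any independent dimers is a proportionate check. The inhibitors are unlikely to have created the crossing, because it also appears without them.

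The best explanation is a lower gate, captured closed, formed by the crossed final helices and distinct from the selectivity filter. The inhibitors are enclosed above it, which predicts that they need it to open to leave and may wash out slowly.

The next step is to mutate residues at the crossing, the bends and their stabilising contacts in full-length TASK-1, then record currents while accounting for surface expression. Weakening the gate should raise open probability and speed inhibitor washout, while cavity mutations should reduce inhibitor potency. Those results would establish its function in a membrane.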